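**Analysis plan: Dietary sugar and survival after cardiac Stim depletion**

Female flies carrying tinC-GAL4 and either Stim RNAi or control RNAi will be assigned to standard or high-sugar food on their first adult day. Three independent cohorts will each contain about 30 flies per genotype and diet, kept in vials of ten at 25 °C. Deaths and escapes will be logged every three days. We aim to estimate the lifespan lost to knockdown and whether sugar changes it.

The conventional analysis compares intact knockdown flies with intact controls. Its weakness is that it assigns all excess mortality to the heart, even when the driver also harms another organ. This matters when 4xhand-GAL4 drives Stim or Orai RNAi, because the wings become damaged, probably through the wing hearts, and the apparent deficit can more than double. Such designs require wing removal from all genotypes on the day of eclosion.

Our driver is tinC-GAL4, which does not cause that damage. The flies will therefore keep their wings, and the conventional analysis will be applied without adjustment.

Age will run from each fly's eclosion date, with escapees censored when last seen. We will estimate Kaplan–Meier medians for every combination of cohort, genotype and diet. The deficit on each diet will be the control median minus the knockdown median. The effect of sugar will be the high-sugar deficit minus the standard-food deficit, calculated within each cohort. We will report the individual cohort values together with their mean and its confidence interval.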